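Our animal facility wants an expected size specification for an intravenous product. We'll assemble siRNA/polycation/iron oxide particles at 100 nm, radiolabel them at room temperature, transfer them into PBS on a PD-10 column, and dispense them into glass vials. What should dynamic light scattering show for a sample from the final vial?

Between assembly and vial, your particles meet both a new surface and a new medium. Suspensions stabilized by charge don't always survive that unchanged, probably because resin contact favors sticking just as salt reduces repulsion.

For these particles, be prepared for two peaks, one near the original size and another around a micron, with the polydispersity index approaching 0.5. Quoting 100 nm could conceal material capable of lodging in the lungs.

The desalting itself can produce that second peak, so send the pooled fractions through a sterile 0.22 µm PVDF filter on their way to the vial. About four fifths of the material should pass. Specify a single population with an index below about 0.3, confirm it on a nonradioactive batch, and base all dosing on the concentration measured after filtration.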